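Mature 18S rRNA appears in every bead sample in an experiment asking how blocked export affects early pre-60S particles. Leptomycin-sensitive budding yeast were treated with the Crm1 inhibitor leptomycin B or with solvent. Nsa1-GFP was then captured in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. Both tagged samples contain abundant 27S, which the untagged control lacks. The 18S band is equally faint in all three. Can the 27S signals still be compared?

The tag is on Nsa1, an ordinary pre-60S assembly factor, and Crm1 enters this experiment only as the drug's target. Buffer choice becomes a concern when Crm1 itself must stay bound to pre-ribosomes. Those associations can all disappear in Tris/acetate/magnesium/Triton, and are better sought in phosphate/NaCl with EDTA, fluoride, vanadate and 0.2% NP-40. Nothing measured here depends on retaining Crm1, and the strong 27S signal shows that Nsa1 has kept its particles.

Keep the present buffer and proceed with the comparison. A faint 18S band that is equally present without the tag is routine background from abundant mature ribosomes. An extra wash or a transfer of the beads to a fresh tube may reduce it.

Quantify 27S on an unsaturated exposure, subtract the untagged signal, and divide by the amount of Nsa1 recovered. Measure 27S in the inputs too, because blocking export can change precursor levels. Repeat with independent cultures before attributing any difference to the drug.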